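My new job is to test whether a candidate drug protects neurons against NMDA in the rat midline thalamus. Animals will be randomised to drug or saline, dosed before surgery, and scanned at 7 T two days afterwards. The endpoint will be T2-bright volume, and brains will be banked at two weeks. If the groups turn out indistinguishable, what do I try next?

Before raising the dose, I should ask what the endpoint represents. It is a passing response standing in for permanent loss. Whenever the ratio between those varies among individuals, a real difference in loss can disappear in the scatter. My images would probably be measuring oedema, including that in tissue destined to survive, so I could abandon a drug that saves neurons.

Changing the scan time is unlikely to rescue this. Brightness peaks around one hour, when it distinguishes successful infusions from failures and vehicle, but averages five times the final lesion. At two days the excess is still about threefold. Nor should I exclude dim scans here, since protection might cause them.

I'll go to the banked brains, using NeuN, because cresyl violet traced at low magnification can miss half the loss, and more in older lesions. From a random start I'll outline every fourth 40 µm section and multiply summed area by 0.16 mm. Since labs disagree, I'll plot these volumes against my scans, then judge the drug on NeuN.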